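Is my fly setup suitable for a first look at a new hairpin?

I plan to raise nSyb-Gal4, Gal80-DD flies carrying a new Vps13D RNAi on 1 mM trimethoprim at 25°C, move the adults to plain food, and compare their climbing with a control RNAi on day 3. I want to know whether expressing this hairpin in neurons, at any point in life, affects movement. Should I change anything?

Your setup suits that question. At 25°C, trimethoprim and Gal80-DD only partly repress nSyb-Gal4, so Vps13D knockdown begins during development. That matters when someone wants to claim adult onset, which calls for rearing on the drug at 18°C. You are asking about an effect at any point in life, so developmental damage counts as a valid answer. Day 3 also falls within the week or so that such flies survive. Go ahead at 25°C, and read poorer climbing than the control as an effect of expressing the hairpin in neurons.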